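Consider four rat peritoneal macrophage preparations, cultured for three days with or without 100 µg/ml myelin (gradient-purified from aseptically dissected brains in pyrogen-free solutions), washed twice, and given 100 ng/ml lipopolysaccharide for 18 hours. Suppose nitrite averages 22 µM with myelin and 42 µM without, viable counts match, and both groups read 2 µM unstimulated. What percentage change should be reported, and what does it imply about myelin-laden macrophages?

Over three days, a macrophage in these wells engulfs myelin and accumulates its lipid. If endotoxin came with that meal, the cell could become tolerant and respond weakly to the later challenge. Sub-nanogram amounts per millilitre can contribute, but aseptically removed brain processed in pyrogen-free solutions offers little source. The identical unstimulated readings also argue against continuing activation, although they cannot alone exclude tolerance after washing. Contamination sufficient to halve the response is unlikely.

The cell next experiences two brief washes, which remove free myelin and previously accumulated nitrite while leaving its internal lipid in place. It therefore meets lipopolysaccharide still myelin-laden, with little extracellular material to sequester the stimulus or cloud the assay, and stays loaded through the following 18 hours. Loaded cells might detach or die, but about half would have to be lost to explain the result, and the matching viable counts exclude that.

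Subtracting the 2 µM baseline gives 20 µM with myelin against 40 µM without, so the figure to report is a 50% reduction in lipopolysaccharide-induced nitrite (48% before baseline subtraction). Myelin-laden macrophages remain viable and responsive, but produce about half as much nitric oxide per cell on this challenge. That supports a dampening of this inflammatory response by myelin, while a broader anti-inflammatory phenotype would require other outputs to be measured.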